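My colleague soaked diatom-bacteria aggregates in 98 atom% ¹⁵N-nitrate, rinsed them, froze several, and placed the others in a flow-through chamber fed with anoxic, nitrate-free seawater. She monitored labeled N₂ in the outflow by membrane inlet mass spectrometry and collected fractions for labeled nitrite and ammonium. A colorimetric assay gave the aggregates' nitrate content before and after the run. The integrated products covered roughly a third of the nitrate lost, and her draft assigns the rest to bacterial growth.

The claim about growth is premature. The color reaction responds to both nitrogen isotopes, whereas her outflow totals include only ¹⁵N. Soaking adds tracer to whatever nitrate the diatoms already hold, so most of the store, and most of its products, could have been unlabeled. Continuous flow does nothing to change that.

She should extract at least three of the frozen starting samples by repeated freezing and thawing, correct for adhering water, and measure ¹⁵N-nitrate and total nitrate in the same extracts. The first divided by the second is the labeled fraction, f. Each yield then equals the product's integrated excess ¹⁵N divided by (f × total stored nitrate lost), with N₂ counted as excess ²⁹N₂ plus twice excess ³⁰N₂. The nitrate-free feed supports treating f as constant, although recovery significantly above 100% would call for another look.

An f near one third would close her budget with no extra sink. Bacteria may indeed assimilate some nitrogen, but she should propose that only for a corrected remainder and confirm it by measuring label in organic matter.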